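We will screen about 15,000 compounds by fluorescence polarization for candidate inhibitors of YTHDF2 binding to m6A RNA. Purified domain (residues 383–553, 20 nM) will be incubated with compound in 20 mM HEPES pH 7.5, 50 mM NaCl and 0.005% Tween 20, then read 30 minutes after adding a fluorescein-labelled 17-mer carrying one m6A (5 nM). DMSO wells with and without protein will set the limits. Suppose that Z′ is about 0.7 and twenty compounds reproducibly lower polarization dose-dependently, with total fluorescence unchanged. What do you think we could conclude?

Polarization falls when the labelled RNA tumbles more freely, and the two DMSO controls define the bound and free limits. A Z′ of 0.7 shows that these are well separated. With solvent matched, the remaining question is what a compound changes that the DMSO wells cannot represent.

One possibility is the optical signal. A fluorescent compound would need to contribute a substantial share of the light to lower polarization appreciably, and selective quenching of the bound probe would also alter intensity. Unchanged total fluorescence argues strongly against both. Simple absorption largely cancels in the ratio, while scattering usually raises polarization.

Another is that the compound acts on the RNA. A cationic or intercalating molecule could mask the 17-mer, particularly in 50 mM salt, and release it from the protein without altering brightness. Alternatively, an aggregating or reactive compound could disable the 20 nM protein, with the low Tween concentration giving only partial protection. Neither effect cancels against DMSO, and both can be reproducible and dose-dependent. Among twenty hits from 15,000 compounds, such mechanisms could account for an appreciable share. They still reduce formation of the complex, however, so they bear on which candidates are worth developing, and sorting them is the normal job of follow-up.

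The reasonable conclusion is that the screen has worked and has found twenty candidate inhibitors of the YTHDF2 domain's binding to m6A RNA under these conditions, a plausible hit rate of about 0.13%. It does not yet establish occupancy of the m6A pocket, selectivity over other YTH proteins or cellular activity. The next steps are to retest fresh material with more detergent and with unlabelled unmethylated competitor RNA, counterscreen against an unrelated protein–RNA pair, and confirm direct protein binding by a method such as NMR or calorimetry.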